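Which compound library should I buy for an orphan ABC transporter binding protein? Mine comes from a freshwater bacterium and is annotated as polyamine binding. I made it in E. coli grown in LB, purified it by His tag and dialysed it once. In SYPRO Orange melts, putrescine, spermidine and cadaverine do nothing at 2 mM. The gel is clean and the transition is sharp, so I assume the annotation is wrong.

Hold off on buying one. E. coli makes polyamines, and your protein may have kept one through purification. A protein in that state can look completely unresponsive, then gain something like 10 °C from the same compound after thorough dialysis. On equilibrium grounds you would expect 2 mM to stabilise it either way, but don't rely on that. Your negative means little until you have done the first two steps below.

1. Dialyse against about four successive changes of buffer with strong agitation. A single round can fail through rebinding, since the fraction of ligand free to escape is about KD/(KD + [empty protein]). If KD is 0.1 µM and 15 µM protein is empty, removal is about 150 times slower.

2. Retest your three compounds at 1–2 mM with 20–40 µM protein. Then cover the remaining polyamines, because annotations predict the class better than the exact molecule.

3. If nothing responds, unfold in 6 M guanidine hydrochloride, refold through two dialyses and filter. Check for a cooperative melt and screen again. A sharp transition tells you that the protein is folded, but occupied protein gives one too.

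4. Take shifts of about 2 °C or more to isothermal titration calorimetry, and include related compounds. Don't rank affinity by shift size, as small shifts can accompany tight binding.

5. Check the fitted stoichiometry, which should be near one if your concentrations are accurate. A much lower value suggests leftover ligand or inactive protein, so strip further and see whether it rises. A reduced baseline melting temperature also points to removal.

6. Shop for other compound classes if the stripped protein stays silent. Persistent occupancy and faulty refolding remain possible at that stage.

This advice rests on a handful of proteins, with carryover inferred from the recovery of binding, so I can't give you odds. Mass spectrometry can test whether yours has anything bound.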